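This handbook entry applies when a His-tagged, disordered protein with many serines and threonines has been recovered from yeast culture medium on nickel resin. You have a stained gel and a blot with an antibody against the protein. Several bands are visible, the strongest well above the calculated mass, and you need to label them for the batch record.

Most people would label the top band "full length, glycosylated". However, O-glycans can slow a fragment enough to more than hide its missing residues. Tagless fragments can also copurify, even in guanidine, probably through native histidines.

1. Map exposed basic residues, likely glycosylated regions and histidine clusters, because one cut may free a slow, resin-binding fragment from its tag.
2. Compare anti-tag and anti-target blots, ideally tagging each end in turn, to reveal lost ends. Check the stained gel, since small pieces blot poorly.
3. Above all, obtain Edman starts for all major bands, including the highest. The residues from start to construct end, multiplied by 110 Da, give the approximate maximum polypeptide mass.
4. Test for sugar with periodic acid–Schiff stain and broad-specificity α-mannosidase, including an enzyme-only lane. Do not read length from the product, because digestion may be partial.
5. Repurify with protease inhibitors, since an unchanged pattern suggests earlier cleavage.

Write "full length" only with evidence for both ends. Otherwise record apparent mass, reactivity and "possibly truncated".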